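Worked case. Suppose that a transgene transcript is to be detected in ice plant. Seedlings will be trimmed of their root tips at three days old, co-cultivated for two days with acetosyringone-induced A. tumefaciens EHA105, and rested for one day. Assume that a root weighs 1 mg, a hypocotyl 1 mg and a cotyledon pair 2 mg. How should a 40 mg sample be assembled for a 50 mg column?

Before dividing masses, notice that the method specifies where to intervene but leaves open where the product forms. These places can differ, perhaps because the tissue that encourages delivery is not the one most receptive to it. Forty trimmed roots would supply the right mass but risk a false negative, while ten entire seedlings would probably dilute the transcript.

In this system, trimming raises the transformation rate, yet GUS staining appears chiefly in cotyledons and is undetectable in roots. The calculation must therefore use cotyledons: 40 mg divided by 2 mg gives 20 seedlings. About 15 should contribute expressing tissue, although only some of their cells may express. Confirm the location by staining a parallel batch with intron-containing GUS, and at the end of the rest day, remove, blot and immediately freeze the 20 cotyledon pairs.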